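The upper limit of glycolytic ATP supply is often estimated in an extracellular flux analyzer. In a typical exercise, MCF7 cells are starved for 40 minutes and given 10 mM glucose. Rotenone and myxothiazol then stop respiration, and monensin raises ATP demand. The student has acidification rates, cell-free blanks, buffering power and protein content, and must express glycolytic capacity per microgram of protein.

Include identically treated wells given only glutamine or only pyruvate. After the drugs, these can show about a sixth of the glucose value despite standard corrections, although that proportion is not established across systems. For every well, divide blank-corrected acidification by buffering power and protein, counting one ATP per proton. Report the glucose result G, the apparent sugar-free capacity B, and B/G. Use G − B only to gauge possible overstatement, since the background may differ with glucose present. Trust conclusions about capacities and derived indices that hold with and without B.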